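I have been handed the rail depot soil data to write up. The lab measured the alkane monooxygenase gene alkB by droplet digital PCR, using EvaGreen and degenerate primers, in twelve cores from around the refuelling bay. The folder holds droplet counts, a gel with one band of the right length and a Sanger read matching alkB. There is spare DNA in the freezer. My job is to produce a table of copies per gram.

What makes a droplet positive? EvaGreen binds any double-stranded DNA, so an unrelated product of similar length could count as alkB. Partitioning doesn't establish identity. The gel wouldn't separate such products, and many individually rare ones could sit beneath a readable Sanger trace. I can't call these counts conservative just because the primers miss some variants.

I need uncontaminated depot soil run through the same assay. Then I need deep sequencing of products from high, low and clean cores, with adapters on every primer and the mixture's proportions unchanged.

I'll merge and filter the reads, cluster at about 97% and search a general nucleotide database. Candidates need 70% identity and coverage against known alkB as a first screen, followed by annotation and tree checks.

For each core, I'll multiply apparent copies by target reads over total filtered reads, with and without unresolved reads as target. That only tests sensitivity, since reamplification shifts proportions. If the fraction is low, or the excess over clean soil disappears, we redesign the primers around confirmed local sequences. Meanwhile, my column heading is "apparent copies, possibly inflated".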